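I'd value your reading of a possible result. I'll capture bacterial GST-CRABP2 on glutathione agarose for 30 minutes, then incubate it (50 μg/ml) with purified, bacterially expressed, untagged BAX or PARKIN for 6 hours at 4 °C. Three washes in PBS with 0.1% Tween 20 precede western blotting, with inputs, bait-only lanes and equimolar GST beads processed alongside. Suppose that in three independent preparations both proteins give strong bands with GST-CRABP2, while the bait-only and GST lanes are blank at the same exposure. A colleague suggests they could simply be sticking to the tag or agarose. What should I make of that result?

I start by asking what the GST-CRABP2 beads have that the control beads lack. Both carry agarose, glutathione and equimolar GST, and both see the same prey, six-hour incubation and washes. Sticking to the tag or resin is a reasonable worry, particularly for a protein with a hydrophobic tail such as BAX. But to explain strong bands, it would have to be substantial on one set of beads and undetectable on the other at the same exposure. I see no good reason for that across three preparations. The blank bait-only lanes also exclude antibody recognition of the fusion or its contaminants, which matters because GST-CRABP2 and its associated bands could run near the prey.

Next I wonder whether the fusion brings something that GST alone doesn't, such as misfolded protein or a bacterial chaperone that bridges to the prey. That wouldn't cancel in the comparison. Still, CRABP2 is a small, soluble protein that generally folds well in bacteria, and there is no sign here of aggregation or of a contaminant abundant enough to give strong recovery. Simple precipitation of the prey during incubation should also have shown up with the GST beads.

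Finally, I consider the detergent, since nonionic detergents can alter BAX conformation. Tween is specified for the washes, after binding has occurred, and the controls receive it too. It might influence how much BAX is retained, but it is unlikely to create the association, and it wouldn't explain PARKIN.

I would read this as good evidence that CRABP2 binds BAX and PARKIN directly, each on its own, under these in vitro conditions. Your colleague's explanation is the one the GST beads test, and the blank lanes reject it. The result doesn't establish affinity or binding in cells, but the pull-down conclusion stands.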